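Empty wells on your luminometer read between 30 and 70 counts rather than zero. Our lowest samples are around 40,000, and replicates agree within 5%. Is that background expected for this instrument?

Yes, 30 to 70 counts is an ordinary background for a luminometer. The detector registers some counts even in darkness, so empty wells aren't expected to read zero. The exact figure depends on the model, gain and integration time.

Your highest blank is under 0.2% of your lowest sample, far smaller than the variation between replicates, so carry on with the same settings. For routine subtraction, use a few wells containing medium or lysis buffer plus substrate, which also captures reagent background.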